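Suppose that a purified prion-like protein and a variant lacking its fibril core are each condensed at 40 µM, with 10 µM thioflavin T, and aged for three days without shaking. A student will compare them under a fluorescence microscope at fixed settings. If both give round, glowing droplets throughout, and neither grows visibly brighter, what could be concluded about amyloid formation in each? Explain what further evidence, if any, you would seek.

Model answer. In this outcome, the test sample and its negative control would give the same positive-looking signal. A signal that arises without the product cannot identify the product. Nor does matching a negative control prove absence, unless the method is known to respond when the product appears.

The deletion variant is that control, and its glow shows that staining needs no fibril core. Droplet viscosity probably suffices, by restricting the dye's rotation. It would be wrong to say that both samples contain amyloid, but equally unjustified to say that neither does. Condensates can stay round and look equally bright while their sample converts. The evidence is limited to visual assessment of one protein, and the cause is unknown, but it means that the student could overlook conversion of the intact protein. The images show only that both proteins condense and that the droplets keep their shape.

I would record bulk fluorescence for both, every 15 minutes from mixing, in a sealed plate at constant temperature. After subtraction of a dye blank, the deletion variant supplies a measure of drift. If the intact protein rises clearly above it, I would follow the curve to its plateau and report the time at which half the increase is reached. A flat curve would be reported as no conversion detected. Finally, I would examine fresh and aged samples of both by negative-stain electron microscopy, and accept conversion where a sustained rise coincides with new, unbranched fibrils.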